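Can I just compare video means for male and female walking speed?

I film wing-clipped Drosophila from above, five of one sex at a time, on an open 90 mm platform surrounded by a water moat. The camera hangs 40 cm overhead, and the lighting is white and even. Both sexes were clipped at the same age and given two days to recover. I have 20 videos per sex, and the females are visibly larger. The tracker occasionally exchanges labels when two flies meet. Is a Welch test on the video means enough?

Best answer: Yes, it is.

Body size can bias this kind of comparison when flies walk under a low lid. A 2 mm gap allows walking but alters it, and does so more in females, probably because they are bigger. Identical chambers can then create an apparent sex difference. Your platform is open, however, so neither sex has a ceiling to contend with and there is no headroom to adjust.

Calculate each fly's mean speed, average the five values within each video, and run your Welch test on the 20 female and 20 male means. Report the difference with its 95% confidence interval. The video is the right unit because flies sharing a platform influence one another.

Exchanged labels should matter little, since they move stretches of track between flies that contribute to the same average. Correct a few videos by hand to confirm that their means barely move. In the write-up, describe the result as applying to wing-clipped flies on an open platform.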